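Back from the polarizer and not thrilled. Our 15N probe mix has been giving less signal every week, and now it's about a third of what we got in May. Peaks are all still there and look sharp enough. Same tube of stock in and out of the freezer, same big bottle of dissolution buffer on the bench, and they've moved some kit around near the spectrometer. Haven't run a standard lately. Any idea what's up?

My first suspect is the stock. Repeated thawing lets in condensation and can degrade the radical or let solute crystallize, all of which gradually reduce polarization while leaving the peaks sharp. Make a fresh batch, check that a drop freezes to a clear glass, and store single-use aliquots in the dark at minus 80 °C.

The buffer comes a close second. A bottle on the bench can drift in pH, especially if it's alkaline and absorbing CO2, and can pick up metals or microbes. Many 15N compounds relax much faster in transit after a modest pH change. Measure the pH of the bottle and your last dissolved sample today, then make fresh buffer with about 0.1 g/L EDTA.

The moved kit is third, since it would more likely cause a step than a weekly slide. It could still have created a near-zero-field spot or lengthened your walk. Time the transfer, check the route with a gaussmeter, and use a magnetic carrier or a different path.

To separate these quickly, look at your solid-state build-ups since May. Falling plateaus for the same sample size point to the stock or polarizer, while steady ones put the loss in dissolution, transfer or detection. If some probes in the mix have faded more than others, that favours pH or the route. Also run a thermal 15N standard and check tuning and pulse calibration, because a spectrometer problem could mimic all of this.

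For the next shot, I'd use fresh stock and fresh buffer together, keeping the old ones in case you want to identify the culprit. If the signal stays low, run pyruvate or your usual standard. A poor build-up there means checking the polarizer's temperature, microwave power and frequency, while a good build-up with poor liquid signal means checking the route and how much sample actually leaves the cup. A weekly standard will catch the next drift early.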